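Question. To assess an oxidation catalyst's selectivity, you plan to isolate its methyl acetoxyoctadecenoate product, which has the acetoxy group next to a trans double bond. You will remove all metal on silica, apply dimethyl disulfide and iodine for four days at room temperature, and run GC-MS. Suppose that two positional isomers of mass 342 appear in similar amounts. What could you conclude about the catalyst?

Model answer. Continued reaction with leftover catalyst can be discounted, since the metal is removed first.

However, a second reaction stands between the product and the detector. Whenever preparation can alter a molecule in unintended ways, the variety observed may exceed the variety originally present. Membrane proteins illustrate this pattern: heating them in harsh detergent can produce an aggregate whose gel band is mistaken for a natural, sugar-bearing form.

Here the treatment is iodine with dimethyl disulfide, and the sensitive structure is the allylic acetate. Even a perfectly selective catalyst would appear indiscriminate, so the pair cannot establish poor selectivity.

Such acetates give mainly two allylic mono(methylthio) alkenes, 12 mass units below the starting ester of 354. Sulfur replaces acetate and occupies either end of the three-carbon unit, probably through an allylic cation. Tris(methylthio) products remain minor even after four days. Free alcohols mostly add the reagent normally, but yield chiefly thioethers too if acid hydrolysis follows.

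The result therefore locates only the allylic unit. To measure selectivity, hydrogenate an untreated portion over Adams' catalyst and determine from the alpha-cleavage ions whether oxygen occupies one position or two.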